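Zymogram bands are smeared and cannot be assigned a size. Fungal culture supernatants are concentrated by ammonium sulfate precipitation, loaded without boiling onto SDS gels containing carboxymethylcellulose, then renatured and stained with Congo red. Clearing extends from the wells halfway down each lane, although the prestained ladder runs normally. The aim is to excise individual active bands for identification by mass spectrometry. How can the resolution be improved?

The likeliest cause is that your cellulases bind and digest the carboxymethylcellulose (CMC) as they migrate. Many fungal cellulases stay active in SDS when unboiled, leaving a cleared track from the well while the ladder runs normally. I would leave CMC out of the gel and detect activity with an overlay.

Run a 10% gel at about 100 V at 4 °C. Wash twice for 20 minutes in 2.5% Triton X-100, then twice in 50 mM sodium acetate, pH 5. Lay it on a thin sheet of 1% agarose with 0.1 to 0.2% CMC in the same buffer, and incubate at 37 °C for 15 to 60 minutes. Stain the overlay with 0.1% Congo red for 15 minutes and destain with 1 M NaCl.

Overloading is the next suspect, since very little enzyme produces clearing, followed by residual ammonium sulfate, which the ladder would not reveal. Exchange samples into dilute buffer using a desalting column or PES concentrator, avoiding cellulose membranes, which these enzymes can attack. Spin out insoluble material and load undiluted, 1:5, 1:25 and 1:125 samples. Stain duplicate lanes with Coomassie. Sharp protein bands with broad clearing mean too much enzyme or incubation, whereas wide, distorted lanes suggest salt.

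If the protein itself still smears, try 10 minutes at 50, 60 or 70 °C in nonreducing sample buffer, and use the hottest treatment from which activity recovers. Persistently diffuse bands may be glycosylated, and Endo H can sharpen them. Failing that, fractionate by anion exchange and run the active fractions.

For mass spectrometry, notch the gel and overlay together for alignment, and cut bands from a duplicate lane kept out of the Triton and stained with colloidal Coomassie. Expect several proteins per slice, and prioritise secreted glycoside hydrolases. Sizes from unboiled samples are only apparent, so confirm them by rerunning the excised protein boiled and reduced.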